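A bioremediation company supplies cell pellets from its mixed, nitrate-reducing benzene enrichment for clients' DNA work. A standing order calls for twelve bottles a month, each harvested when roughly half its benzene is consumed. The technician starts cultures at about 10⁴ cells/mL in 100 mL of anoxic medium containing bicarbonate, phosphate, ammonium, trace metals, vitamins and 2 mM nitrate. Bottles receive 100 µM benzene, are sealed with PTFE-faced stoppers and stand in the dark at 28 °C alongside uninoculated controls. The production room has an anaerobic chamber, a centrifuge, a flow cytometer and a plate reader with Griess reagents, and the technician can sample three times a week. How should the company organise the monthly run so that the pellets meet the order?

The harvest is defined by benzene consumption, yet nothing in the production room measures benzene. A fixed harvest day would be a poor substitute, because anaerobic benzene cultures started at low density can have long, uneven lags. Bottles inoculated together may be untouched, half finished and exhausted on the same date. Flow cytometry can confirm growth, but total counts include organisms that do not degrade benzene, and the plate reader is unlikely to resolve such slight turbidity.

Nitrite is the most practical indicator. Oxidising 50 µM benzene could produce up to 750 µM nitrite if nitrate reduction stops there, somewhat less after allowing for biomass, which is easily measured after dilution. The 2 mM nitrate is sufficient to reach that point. Convenience is not enough, though, unless the signal is specific to the process being sold. What would an inoculated bottle do if benzene were left out? Any other usable donor would also support growth and nitrate reduction.

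A small amount of experimental data points to an effect much larger than one could infer from the ingredients. Dilute cultures can accumulate about half a millimolar nitrite with their benzene intact, possibly by consuming the vitamins, and add comparatively little while degrading it. A bottle could therefore look nearly ready before its degraders have started. The size may vary with the culture and medium, so the first run should include benzene-free inoculated bottles to expose it.

The company should buy prompt outside GC measurements and let those decide each harvest, taking a bottle when roughly half its benzene remains relative to uninoculated controls. Griess readings should serve only to show when to start submitting samples. Staggered starts with spare bottles will cover uneven lags, and frozen pellets can make up each month's twelve.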